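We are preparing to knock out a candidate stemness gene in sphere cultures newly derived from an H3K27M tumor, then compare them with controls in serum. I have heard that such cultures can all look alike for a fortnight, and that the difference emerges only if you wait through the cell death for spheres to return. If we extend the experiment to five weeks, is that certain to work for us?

No, although five weeks is the right starting plan. In DIPG-XIII, controls and knockouts all settle onto the plastic, and only the controls make spheres again after the wave of death. That recovery requires ASCL1 and K27M. It also requires ASCL1 in BT245, where the gap is visible by about three weeks. Your cells, however, might be a kind that never recovers, and your gene could be dispensable even if they do.

Try a handful of control and knockout flasks first, preferably from stocks unexposed to serum, with companion cultures in stem medium to expose any general growth problem. Maintain 10% serum throughout, save the floating cells at medium changes, and examine them every week. Count spheres in weeks four to five. Sample spheres apart from attached cells for expression work, because attached controls can come to resemble knockouts.

Commit to the full experiment once your own controls have regrown spheres. If roughly ten weeks pass without that, choose another test of stemness.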